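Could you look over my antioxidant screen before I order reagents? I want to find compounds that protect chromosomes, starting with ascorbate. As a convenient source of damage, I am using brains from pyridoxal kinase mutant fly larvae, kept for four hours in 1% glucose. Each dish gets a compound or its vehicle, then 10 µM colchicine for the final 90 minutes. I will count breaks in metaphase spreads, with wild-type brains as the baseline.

Break counts come from cells that colchicine holds in metaphase by removing their spindles. In glucose-treated mutants, about two in five mitotic cells keep theirs, so arrest will be poorer than in wild type despite matched handling.

Put 1.7 mM tyrosine in every dish from the start. It roughly halves resistance without detectably altering breakage. Reserve pyridoxal phosphate for rescue controls, because it improves arrest but suppresses the damage your screen needs. Evidence is limited, so check spindles by tubulin staining and compare breakage in vehicle-treated mutants with and without tyrosine.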